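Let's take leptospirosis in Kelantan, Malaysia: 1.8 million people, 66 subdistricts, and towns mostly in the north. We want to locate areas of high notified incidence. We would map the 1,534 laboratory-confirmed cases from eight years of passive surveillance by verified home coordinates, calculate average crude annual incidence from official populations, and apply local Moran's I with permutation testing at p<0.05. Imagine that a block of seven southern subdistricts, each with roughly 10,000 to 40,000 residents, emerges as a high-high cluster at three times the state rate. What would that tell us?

It helps to turn the rates back into counts. Across Kelantan, 1,534 cases in 1.8 million people over eight years is about 10.7 per 100,000 per year, so your southern block would be at about 32.

Crude rates can mislead in thinly populated areas, where a few chance cases produce a large figure. Here, though, a subdistrict of 10,000 would expect about 8.5 cases at the state rate and have about 26 at triple that rate. One of 40,000 would expect 34 and have about 102. Poisson standard deviations around those expectations are only about 3 and 6 cases, so even the smaller excess is far beyond ordinary noise. Empirical Bayes smoothing should trim these rates only modestly.

Running 66 local tests at p<0.05 could also flag a few subdistricts by chance, and neighbouring tests share data. That could affect whether a subdistrict at the edge is included, but it would not create a threefold excess across seven adjoining areas with several hundred cases between them.

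Passive surveillance depends on who seeks care and gets tested. For that alone to explain the pattern, the south would need to detect at least three times as large a share of its cases as the rest of the state. With towns mostly in the north, access is more likely to work the other way. In any event, your stated target is notified incidence, which these records measure directly.

The result would identify a real concentration of high notified leptospirosis incidence among residents of southern Kelantan, averaging about 32 per 100,000 per year over the period. The north may still have more cases in total, but southern residents are notified at a much higher rate. That is a sound basis for prioritizing the block for prevention and for investigating where and how people are exposed.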